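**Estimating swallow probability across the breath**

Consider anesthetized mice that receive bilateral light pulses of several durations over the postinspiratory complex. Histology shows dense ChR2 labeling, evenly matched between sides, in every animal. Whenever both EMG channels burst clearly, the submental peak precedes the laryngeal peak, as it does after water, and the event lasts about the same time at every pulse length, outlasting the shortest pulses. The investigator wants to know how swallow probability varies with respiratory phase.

Paired bursts can mislead when expression is sparse and uneven. Partial recruitment may then activate both muscle groups with the laryngeal peak first, producing activity that stays within the pulse and scales with it. Although the evidence for this is limited, such responses need a separate category when they occur.

Here, expression is dense and balanced in every mouse, and the events have the order and fixed duration of swallows. Ordinary scoring is therefore appropriate.

Mark each trial as a swallow, laryngeal activation, or no response. Calculate its phase as the time from inspiratory onset to light onset, divided by the length of the preceding undisturbed breath. Group the trials into phase bins, and divide the number of swallows by the number of pulses in each bin. Do this for each mouse before averaging across animals.

Expect the highest probabilities during inspiration and early postinspiration, with fewer swallows late in expiration. Keep events that are smaller than water swallows, since genuine light-evoked swallows can be roughly a third shorter and reach about half the submental amplitude.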